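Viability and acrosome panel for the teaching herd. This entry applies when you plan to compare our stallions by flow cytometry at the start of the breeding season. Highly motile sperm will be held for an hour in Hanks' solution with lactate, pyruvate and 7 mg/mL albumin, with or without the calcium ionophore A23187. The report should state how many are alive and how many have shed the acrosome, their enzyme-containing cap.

A hurried propidium iodide reading on unfixed cells would make good stallions look poor. In this medium, their highly motile sperm give viability values some 20–30 percentage points under total motility. The likeliest explanation is that living cells stick together and are dropped during single-cell analysis.

1. Score motility, live-stained viability and clumping on one vigorous control, because swimmers set a minimum for the living fraction. Continue below if viability is clearly lower. With no shortfall, retain live staining if clumps are scarce, or compare both methods if they are frequent.
2. Place one million sperm in 1 mL of Dulbecco's phosphate-buffered saline (DPBS) containing calcium and magnesium. Add 1 µL of LIVE/DEAD fixable red (one vial in 50 µL DMSO) for 30 minutes at room temperature, protected from light. This records membrane damage before processing.
3. Fix with 2% paraformaldehyde to preserve the cells. Spin and wash in DPBS lacking calcium and magnesium, with 2 mg/mL bovine serum albumin. Washed samples keep for 48 hours in darkness at 4 °C, whereas a day in dye and fixative exaggerates acrosome loss.
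4. Resuspend in 200 µL of 1% Triton X for 10 minutes to permeabilize the cells and begin dispersal, then wash.
5. Take up the pellet in 133 µL of Accumax to dissociate it. Label acrosomes for 10 minutes with 10 µL of the fluorescent lectin FITC-PSA. Titrate the lectin, treating 37.5 µg/mL final as a nominal figure.
6. Top up with 200 µL of Accumax and acquire. Dye-dim sperm had intact membranes. Untreated and A23187 tubes show where to place the acrosome gates.
7. Repeat the comparison with motility, since this preparation reduces the shortfall to a few points or less. If it persists, inspect the staining, instrument settings and motility count. Once the figures agree, report the fixed-sample values.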